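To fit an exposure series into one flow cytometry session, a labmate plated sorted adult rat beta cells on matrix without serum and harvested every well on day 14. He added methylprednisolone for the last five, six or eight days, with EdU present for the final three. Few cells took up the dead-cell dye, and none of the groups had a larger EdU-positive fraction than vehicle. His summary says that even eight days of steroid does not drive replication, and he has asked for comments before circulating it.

The summary should read, "No increase with starts on days 6, 8 or 9; inconclusive because the cultures may no longer have been responsive." Sharing one harvest pushed every first dose to an age at which these cells can already have lost their glucocorticoid response. Dye exclusion cannot reveal that loss, and acquiring more events cannot make up for it.

He should rebuild the series around a shared start:

1. Give all wells vehicle or 0.1–1 µM methylprednisolone the day after plating.
2. Replace medium and additions every third day.
3. Harvest treated and vehicle pairs on days 8, 11 and 14, each after 72 hours of EdU.

If only one harvest is possible, he can treat from day 1 through day 14, since cells dosed early keep entering the cycle that long.

The timing evidence comes from a single laboratory, so he should also treat sister wells on days 7–14 and compare them with the days 1–8 group, each against its own vehicle. A response confined to the early group confirms a timing effect. If neither responds, he should examine dose, glucose and EdU detection.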